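Tools seldom reach every member of their intended population, and assuming that they do distorts the count. When cultured cells receive three or more plasmids together, many express some but not all, for unknown reasons. Counting by one marker includes these incomplete cells and understates the output of complete ones.

Similarly, soon after a mouse heart attack, a reporter for fibroblast activation leaves most activated cells unlit, probably because it trails the protein. The negative fraction is therefore a mixture. The mechanisms need not match: in both cases, coverage was presumed.

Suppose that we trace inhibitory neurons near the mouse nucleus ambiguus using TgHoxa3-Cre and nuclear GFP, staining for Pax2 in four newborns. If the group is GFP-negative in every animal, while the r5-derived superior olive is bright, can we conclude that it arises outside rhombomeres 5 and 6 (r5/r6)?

The bright olive, like the single plasmid marker, vouches only for itself. The negative neurons, like the unlit fibroblasts, may belong to the target, so a true origin could be rejected. Here the omission is regional: TgHoxa3-Cre misses caudal r6. Report "not from r5 or rostral r6, with caudal r6 untested", and proceed as follows.

1. Cross MafB-Cre, which covers all of r6, and Egr2-Cre (r3 and r5) to the same reporter.
2. Map all three domains at embryonic day 11.5.
3. Read labelling by MafB-Cre alone as probable caudal r6 origin, after checking for late expression.
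4. Exclude r5/r6 only if MafB-Cre, with verified coverage, is also negative.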